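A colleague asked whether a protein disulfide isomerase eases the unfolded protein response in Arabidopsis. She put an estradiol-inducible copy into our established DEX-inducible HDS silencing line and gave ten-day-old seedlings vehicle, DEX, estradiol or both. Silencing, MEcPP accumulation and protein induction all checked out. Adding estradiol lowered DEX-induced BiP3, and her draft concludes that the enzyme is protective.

Four treatments on one line is the customary design, but it confounds the enzyme with its inducer. Estradiol can dampen BiP3 induction without any XVE construct, while silencing and MEcPP stay unchanged, so her checks would miss it. The evidence is limited, and she should measure the effect herself. She should replace the two unstressed groups with the parent given DEX plus vehicle and DEX plus estradiol, then rerun all four together. The enzyme's effect is the log2 change with estradiol in her line minus that in the parent.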